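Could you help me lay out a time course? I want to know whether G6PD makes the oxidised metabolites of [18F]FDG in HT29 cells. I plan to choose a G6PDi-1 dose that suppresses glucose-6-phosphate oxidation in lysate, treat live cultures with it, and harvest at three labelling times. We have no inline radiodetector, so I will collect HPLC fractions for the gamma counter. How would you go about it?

Build the time course around separate G6PD and H6PD knockdowns, confirmed by immunoblot, with a non-targeting control. In drug-free HT29, silencing G6PD lowers the oxidised products' share of radioactivity, while silencing H6PD does little. G6PDi-1, like DHEA, can instead raise that share and FDG uptake, so your lysate titration may not predict even the direction.

Results differ between labs, so compare drug with vehicle in your live cultures. At each harvest, record counts per cell and divide the oxidised fractions' counts by the total, correcting for decay. Assign the enzyme from the knockdowns.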